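A fixed resource cannot serve extra users without leaving less for the original one. Consider a test strip in which the same antibody detects and captures the target. The gold-labelled detector arrives first, and raising its dose can weaken the result, probably because few sites remain for the capture antibody to grip.

The principle holds even in software. A database of peptides predicted from mass spectra can yield fewer correct matches when uncertain predictions are included. Each spectrum has only one winner, and near-miss sequences take the place of real ones. In both settings, a generous addition seems to crowd out what was wanted.

**Worked case**

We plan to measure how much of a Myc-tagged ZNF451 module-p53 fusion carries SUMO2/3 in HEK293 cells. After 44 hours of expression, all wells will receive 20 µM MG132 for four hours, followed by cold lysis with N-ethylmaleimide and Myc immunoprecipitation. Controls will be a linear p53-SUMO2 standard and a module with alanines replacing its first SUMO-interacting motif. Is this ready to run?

One step lets proteins throughout the cell accumulate while holding a material that the target also requires. Such hoarding tends to starve the reaction under study. Conjugates that escape the proteasome resemble the excess detector or false peptides, and SUMO2/3 is what they take. The modified fraction could read low, making the module seem inefficient. Unlike a strip's detector, however, the drug can be dropped altogether.

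The plan needs two changes. First, omit MG132, which can decrease module-driven modification, probably through loss of free SUMO2/3. Findings vary among labs, so treat one parallel well and measure the SUMO2/3-to-Myc ratio, total fusion and free SUMO2/3. If the ratio and free SUMO fall while total fusion holds steady, suspect depletion. Second, mutate both SUMO-interacting motifs in the control. A single mutant is nearly dead in vitro but can remain active in cells.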